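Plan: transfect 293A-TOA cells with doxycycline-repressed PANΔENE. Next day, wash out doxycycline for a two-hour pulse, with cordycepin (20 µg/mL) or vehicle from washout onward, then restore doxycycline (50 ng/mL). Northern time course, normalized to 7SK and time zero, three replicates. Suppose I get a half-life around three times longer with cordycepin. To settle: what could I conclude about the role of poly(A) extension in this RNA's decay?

Cordycepin is 3′-deoxyadenosine. Cells convert it to the triphosphate, and once this is incorporated into RNA, there is no 3′ hydroxyl for further addition. Poly(A) polymerase is particularly susceptible, so treatment truncates tails more readily than it stops RNA polymerase II. The doxycycline pulse makes a cohort of PANΔENE, a nuclear RNA lacking its stabilising element, whose loss is then followed on the blot.

Could chain termination during transcription account for the longer half-life? At 20 µg/mL, roughly 80 µM, the drug may reduce how much reporter is made. However, each series is normalised to its own time zero, so a smaller starting pool changes band strength without changing the fraction lost per hour. Prematurely terminated transcripts would run below the reporter band, and the molecules being quantified have already been transcribed through the body of the gene. Any inhibition of leaky transcription after doxycycline returns would make the signal fall faster, which is opposite to the supposed result. The 7SK reference is abundant and stable, so it should change little over a chase of a few hours. Reduced reporter transcription therefore does not explain a threefold slowing.

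The result would support the conclusion that poly(A) extension promotes rapid decay of PANΔENE. A threefold longer half-life means that the decay rate constant falls to about a third of the vehicle value when tail growth is blocked. This fits nuclear surveillance in which poly(A) polymerase, stimulated by PABPN1, lengthens the tail and helps deliver the RNA to the exosome. The RNA still decays, so the claim is that extension is needed for the normal rate of turnover.

On the blots, cordycepin should give a tighter, faster-migrating band reflecting shorter tails. Quantify the whole reporter signal, including any upward smear in vehicle lanes, fit each replicate separately, and report the half-life ratio with its spread.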